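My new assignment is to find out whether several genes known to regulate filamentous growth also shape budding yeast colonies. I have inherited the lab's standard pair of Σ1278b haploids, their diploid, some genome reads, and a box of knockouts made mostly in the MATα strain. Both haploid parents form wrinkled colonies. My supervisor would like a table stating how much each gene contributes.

Most people would plate each knockout beside its parent and tabulate the difference. But that comparison cannot reveal a background mutation that amplifies the deletion. If our MATα stock is MLY40α, it carries RIM15 1216G>T, a stop at codon 406 that its supposed congenic partner MLY41a lacks. The parent looks almost normal, yet the usually weak tpk2Δ and mga1Δ deletions strip away much of its structure. Nor can I predict smoothness from a role in filamentation.

So the choice of parent comes first. I will sequence RIM15 in both haploids and search the reads for other stops and frameshifts. Heterozygous sites in the diploid will show where its parents differ.

I will then make my deletions in a verified RIM15⁺ strain. If I have only affected stock, I will repair the allele or cross it out, then sequence again. Any inherited knockouts from that stock get relabeled as double mutants.

Each comparison must match in lineage, ploidy and mating type. In this lineage, diploids are largely smooth, and MATα colonies are somewhat plainer whatever their RIM15 allele.

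Where a deletion behaves differently between mating types, I will cross its RIM15⁺ version to a rim15Δ strain bearing another marker and dissect tetrads. Within each mating type, I need several segregants each of wild type, both singles and the double. They will grow together on yeast extract and peptone agar with 0.5% glucose for blind scoring on day six.

Defining loss as wild-type score minus mutant score, I will call synergy when the double's loss exceeds the two single losses added together. Ordinal scores make this approximate, and the existing evidence is qualitative and covers just those two genes. As a check, I will restore RIM15, which should bring back the milder phenotype.

I should expect doubles to keep some structure, and the stop to be milder than rim15Δ. I also won't blame RIM15 for every mismatch or extend my conclusions to other traits without testing them.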